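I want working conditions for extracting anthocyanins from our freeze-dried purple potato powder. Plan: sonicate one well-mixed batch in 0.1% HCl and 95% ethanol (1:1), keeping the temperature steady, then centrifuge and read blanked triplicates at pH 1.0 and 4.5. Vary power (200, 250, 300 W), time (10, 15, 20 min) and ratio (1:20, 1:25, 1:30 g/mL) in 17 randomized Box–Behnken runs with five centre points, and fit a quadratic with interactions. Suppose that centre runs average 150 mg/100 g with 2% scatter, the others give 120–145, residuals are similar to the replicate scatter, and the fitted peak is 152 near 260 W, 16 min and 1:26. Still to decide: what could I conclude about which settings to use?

A Box–Behnken design estimates curvature and pairwise interactions from twelve edge runs, while the five centre runs measure repeatability. Fitting ten coefficients to 17 runs leaves seven residual degrees of freedom, four for pure error and three for lack of fit. The model is most dependable near the centre.

Could the quadratic be inventing an optimum that real extractions won't reach? That would be a concern if it fitted poorly or predicted a large gain far from the measured points. Here the residuals match the replicate scatter, and the peak lies only a fifth of a step from the centre in each factor. The centre has already given 150 mg/100 g across five extractions, and every outer run gave less. The recommendation therefore rests on direct measurements, and a slightly wrong curve shape would not change it.

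The scatter is about 3 mg/100 g, so the predicted gain from 150 to 152 is too small to distinguish from ordinary variation. The centre and the fitted peak are effectively the same working optimum, and small departures from either should cost little.

I can use about 260 W, 16 min and 1:26 g/mL, with the same solvent and temperature, and expect roughly 150 mg/100 g from this powder. The centre settings of 250 W, 15 min and 1:25 are practically as good and use slightly less time and solvent, so I'll adopt those for routine extractions.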